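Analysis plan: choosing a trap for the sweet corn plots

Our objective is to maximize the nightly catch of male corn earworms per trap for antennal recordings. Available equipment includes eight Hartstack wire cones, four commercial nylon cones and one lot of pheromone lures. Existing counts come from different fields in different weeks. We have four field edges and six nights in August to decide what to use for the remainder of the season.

The leading candidate will be a wire cone dressed in white cheesecloth. Size alone does not secure a large catch, because males seem to use light and dark contrast even at night, and bare mesh stands out poorly from corn.

We will dress four cones and their collectors using one weave and layer count, fastening the pieces independently and keeping entrances and funnels clear. Every edge will hold one dressed, one bare and one white nylon trap, all unhidden by leaves. Lures will be centered in the entrances at a conventional height of 1.2 meters. Traps will advance one position each night, completing two rotations.

The primary outcome is a trap's count divided by that night's total for its edge, omitting zero totals. We will report mean shares by design and edge, together with raw counts and survival, and select the design supplying the most live males.

Dressed cones should outperform bare ones, although the margin is unpredictable. They might also double the nylon catch, but evidence for that is thin, which is why nylon is included.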